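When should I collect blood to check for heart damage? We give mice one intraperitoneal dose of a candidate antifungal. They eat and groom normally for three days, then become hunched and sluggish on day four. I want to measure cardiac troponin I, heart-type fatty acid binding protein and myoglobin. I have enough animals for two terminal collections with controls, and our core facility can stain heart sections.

Best answer: Injured heart cells can leak these proteins while mice still look well. By day four, leakage may have subsided and blood levels normalized, although the damage remains. Collect at about 24 and 48 hours, adding 6–8 hours if you can, with identically bled vehicle controls each time. Trust troponin most, and don't expect stained sections to rescue bad timing, since they can look normal despite injury. Labs disagree on whether troponin falls after 36 hours or remains high at 48, so check your model with a time course when possible.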